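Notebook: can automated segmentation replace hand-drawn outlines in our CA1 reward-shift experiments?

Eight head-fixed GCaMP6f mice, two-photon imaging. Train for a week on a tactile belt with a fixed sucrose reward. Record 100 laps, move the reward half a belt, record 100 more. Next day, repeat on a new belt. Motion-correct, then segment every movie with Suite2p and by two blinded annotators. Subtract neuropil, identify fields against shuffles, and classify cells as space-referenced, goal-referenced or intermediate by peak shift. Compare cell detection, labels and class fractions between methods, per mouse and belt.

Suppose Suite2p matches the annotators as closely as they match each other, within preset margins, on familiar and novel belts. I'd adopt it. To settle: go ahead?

One practical concern is whether the mice and the signal last for 200 laps. Assuming a belt of roughly two metres and running at 10 to 20 centimetres per second, a session takes about 35 to 70 minutes plus pauses. At roughly four microlitres per reward, a mouse drinks 0.8 millilitres, which is plausible for a restricted animal. Some late slowing or bleaching could weaken fields after the shift, but all three segmentations inherit the same movie, and coping with that decline is part of a fair test.

Indicator speed also looks adequate. GCaMP6f decays over a few hundred milliseconds, smearing activity across roughly five to ten centimetres, whereas the reward moves about a metre. Small differences in outlines should therefore rarely turn a space-referenced cell into a goal-referenced one. Borderline cells will flip into or out of the intermediate class, but disagreement between your annotators measures how much of that to expect.

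The strongest concern is selection. Suite2p favours active cells, while people may favour clearly visible somata, and densely packed CA1 neurons can contaminate one another's traces. Similar class fractions alone could conceal different populations. However, you also compare detection and individual labels, so missed or merged cells that matter should appear as excess disagreement. Comparing each belt separately would likewise expose a failure confined to newly forming fields. Shared neuropil errors could survive in both methods, but that does not undermine a claim that one can replace the other.

I would go ahead as planned. I am fairly confident that meeting your preset margins on both belts would leave little risk in adopting Suite2p for this preparation and analysis.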